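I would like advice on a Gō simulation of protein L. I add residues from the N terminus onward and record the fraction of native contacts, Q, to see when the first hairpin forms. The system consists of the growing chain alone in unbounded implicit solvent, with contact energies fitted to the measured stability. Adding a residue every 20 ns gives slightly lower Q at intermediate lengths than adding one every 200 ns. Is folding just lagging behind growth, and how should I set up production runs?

Yes, lag is the natural reading. Rapid addition can artificially raise Q when a chain grows inside a ribosome tunnel, apparently because residues accumulate faster than they can diffuse out. Your chain grows in open solvent and has no passage to clear, so you can choose the interval from folding kinetics in the usual way.

Keep your fitted contact energies and measure the mean refolding time of the full model protein. Divide it by the experimental refolding time, then multiply by the real time per residue. This gives an interval that preserves the balance between synthesis and folding. For example, a ratio of 1 to 100,000 and a real step of 60 ms give 600 ns.

Run about 30 to 50 independent trajectories at the interval you obtain. At each length, report mean Q for the whole chain and for the hairpin, with uncertainties across trajectories. If you want a cheaper interval, confirm that it reproduces those curves, since any added lag would shift the apparent onset of the hairpin to longer chains.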